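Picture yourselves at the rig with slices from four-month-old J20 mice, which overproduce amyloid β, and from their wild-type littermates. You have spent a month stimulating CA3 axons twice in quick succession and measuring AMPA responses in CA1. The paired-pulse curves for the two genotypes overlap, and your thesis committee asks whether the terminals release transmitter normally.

Tell them that those curves leave the question open. Higher release probability usually lowers the ratio, but you are listening through receptors. Suppose the first pulse normally desensitizes some of them, shrinking response two. If amyloid has desensitized them already, that shrinkage fades, pushing the ratio up just as extra release pulls it down.

That explanation is unreplicated, and labs disagree about whether desensitization lowers the ratio at all. Nor can you assume a direction, since low oligomer doses can boost release and higher ones can depress it.

So test your own tissue. Above all, image FM1-43 unloading or pHluorin in both genotypes, because neither relies on postsynaptic receptors.

For supporting evidence, block desensitization in both with 100 µM cyclothiazide, matching solvent and timing. Keep parallel slices without it to distinguish drug action from drift. Wait at least ten minutes, watch for population spikes, and record at intervals including 25 and 50 ms. Divide the mean second slope by the mean first. A lower ratio with a larger first response favors increased release. If the imaging disagrees, lean on the imaging.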